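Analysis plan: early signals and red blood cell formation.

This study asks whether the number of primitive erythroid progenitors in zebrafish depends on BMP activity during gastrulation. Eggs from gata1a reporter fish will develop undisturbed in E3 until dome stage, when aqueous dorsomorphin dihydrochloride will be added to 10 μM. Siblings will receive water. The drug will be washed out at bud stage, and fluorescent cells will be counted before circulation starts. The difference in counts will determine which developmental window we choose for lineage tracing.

Both arms will be dechorionated before exposure, using 0.5 mg/mL pronase at about 3 hours until chorions begin collapsing, followed by three E3 washes and culture on agarose. Embryos left in their chorions reportedly respond far less to this salt and dose, so unchanged counts could wrongly exclude gastrulation as the relevant window.

Counts will be compared within clutches and interpreted only where treated siblings show moderate dorsalization, including tail defects at one day. Because the chorion effect has not been quantified, the first clutch will also include intact drug and water groups as a check.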